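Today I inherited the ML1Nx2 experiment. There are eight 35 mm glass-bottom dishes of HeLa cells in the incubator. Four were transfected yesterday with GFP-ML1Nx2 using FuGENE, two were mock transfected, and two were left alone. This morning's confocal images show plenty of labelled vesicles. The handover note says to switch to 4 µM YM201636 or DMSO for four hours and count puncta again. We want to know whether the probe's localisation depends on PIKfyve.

If puncta survive, I need to know that the cells actually got the drug. A direct switch will leave transfection reagent in the dish, and YM201636 readily comes out of solution with various such reagents. Neither a clear stock nor the overnight wait rules that out.

I will warm at least 8 mL of complete medium per dish and make the dilutions in medium that has never touched reagent. All eight dishes will get at least three washes, each consisting of adding 2 mL of drug-free complete medium, rocking, and aspirating without drying the cells. Only then will I dose and start the timer.

It is tempting to take vacuoles as confirmation, but mild ones appear at 100 nM, a fortieth of my dose. Instead I will compare vacuolation between the treated mock and untransfected dishes, and look for particles against the transfected DMSO control after dosing and before imaging. Precipitate or a weaker mock response means repeating with extra washes before trying more drug. These checks matter because the precaution rests on a bench observation, with the loss unmeasured.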